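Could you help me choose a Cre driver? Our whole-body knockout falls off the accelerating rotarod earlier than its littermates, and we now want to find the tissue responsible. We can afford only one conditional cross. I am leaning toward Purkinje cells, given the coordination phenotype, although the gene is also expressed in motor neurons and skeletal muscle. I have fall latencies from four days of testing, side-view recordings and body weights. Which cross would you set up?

Rescore the recordings before breeding, because your controls may simply hang on longer. For each trial, note the first full revolution spent clinging, the fall time and the rotation count. Compare genotypes before and after that first revolution, counting rotation-free trials entirely as walking.

Shorter walking makes Purkinje cells a reasonable candidate. Similar walking with fewer rotations and earlier falls suggests reduced ability or motivation to hold on, so check weight and grip before choosing. Keep both times when testing the cross, since stopping at the first rotation could erase the phenotype you are mapping.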